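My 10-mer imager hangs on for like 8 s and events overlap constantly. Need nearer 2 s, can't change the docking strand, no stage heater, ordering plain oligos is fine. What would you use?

I'd use a 9-mer, trimming one base from the end opposite the dye. Losing a base pair typically shortens binding severalfold, with A/T the gentler cut and G/C more likely to overshoot, so choose an A/T end if you have one.

If plain means you can't order another dye-labeled strand, keep your imager and try 5, 10 and 15% formamide in the imaging buffer. One of those should get you near 2 s. Lowering the salt also helps, but it mostly slows binding. Failing that, 100 to 600 nM unlabeled imager may displace the bound one, though you'll get fewer events. It doesn't work everywhere, so check that dwells actually fall.

Either way, halve the imager concentration if events still overlap. That reduces their frequency without changing their length. Use exposures of about 200 ms, and compare conditions on the same sample, washing between them.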